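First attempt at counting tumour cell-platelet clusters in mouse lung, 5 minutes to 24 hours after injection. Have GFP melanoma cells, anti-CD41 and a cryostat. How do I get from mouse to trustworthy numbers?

I'd count cells in fixed, inflated cryosections, reporting tumour cells per mm² and the percentage carrying platelets.

- Inject about 300,000 single cells in 100 µl PBS by tail vein. Aim for over 90% viability and filter just beforehand, since clumps embolise. Exclude failed injections.
- Collect at 5 minutes, 30 minutes, and 2, 6 and 24 hours, starting with five or six mice each.
- Use anaesthetic overdose and skip vascular perfusion, which can dislodge early clusters. Promptly inflate through the trachea with about 0.8 ml of 4% paraformaldehyde, tie off and immerse for four hours at 4°C.
- Sink in 30% sucrose, freeze in OCT and cut 10 µm sections at least 200 µm apart.
- Stain CD41 in far red, starting at 1:100, with DAPI. Add anti-GFP if autofluorescence competes.
- Scan five or six sections per mouse, blinded and with fixed settings, aiming for 100 cells. Expect to need more sections at 24 hours.

Define a cluster beforehand, for example a nucleated GFP cell touching a CD41 patch at least 3 µm across. Exclude megakaryocytes, which are large, nucleated and CD41 positive. Rotate the CD41 channel 90 degrees to estimate chance overlap, and treat each mouse as one replicate.

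Pilot two mice at 30 minutes, plus a PBS control, before committing the cohort.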